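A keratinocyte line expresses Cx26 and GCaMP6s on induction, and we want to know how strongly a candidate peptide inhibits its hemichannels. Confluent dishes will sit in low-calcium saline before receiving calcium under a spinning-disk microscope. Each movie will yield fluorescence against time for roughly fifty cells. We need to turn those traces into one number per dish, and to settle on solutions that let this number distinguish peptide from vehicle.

Each trace arises from two successive events. Added Ca2+ probably enters through open hemichannels before closing them, producing a spike within 20 seconds. A broad wave follows, peaking at 2–3 minutes, perhaps because influx and the calcium-sensing receptor together trigger store release.

The total area is therefore approximately A = S + W, the sum of the spike and wave areas. Area scales with height times duration, so a wave lasting minutes outweighs a spike lasting seconds unless it is far shorter in height.

Now let c be the preincubation Ca2+ concentration. The difference available for detecting inhibition is

D(c) = [S_vehicle(c) − S_blocked(c)] + [W_vehicle(c) − W_blocked(c)].

Gating alone suggests minimizing c. However, W also depends on the cell's ability to amplify influx, and reducing c from 60 to 20 µM can abolish it. The second, dominant bracket then vanishes. It follows that c should preserve W and maximize D relative to the scatter between dishes. Evidence for the threshold is limited and store depletion is only a hypothesis, so D must be measured.

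1. Induce for about 24 hours, limiting the damage from leaky channels.
2. Hold each dish at c for 15 minutes at room temperature, trying 60 µM and values on either side. Never reuse a dish.
3. Acquire one frame per second, taking F0 from a 20-second baseline.
4. Raise Ca2+ to 2 mM for ten minutes. The wave needs more than roughly 0.5 mM, and the area levels off at 1–2 mM.
5. Apply about 0.4 µM ionomycin, whose peak must clearly top both phases to exclude saturation.
6. Compute A = ∫ mean(F − F0) dt / peak ionomycin ΔF, from add-back until just before ionomycin.
7. Select c using 100 µM flufenamic acid as the blocked condition. Then test the peptide, including uninduced cells and ideally a selective blocker.

Because A includes the wave, it may vary nonlinearly with channel activity. If the peptide drives traces below F0, A stops measuring Ca2+ load and needs a dye uptake cross-check.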